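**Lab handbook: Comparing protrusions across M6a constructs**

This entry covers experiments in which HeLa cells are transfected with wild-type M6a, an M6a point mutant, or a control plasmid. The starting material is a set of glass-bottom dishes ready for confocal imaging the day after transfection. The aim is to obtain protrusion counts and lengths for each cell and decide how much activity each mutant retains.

Induced tubules can be just 100–200 nm wide, and DiI-C18 may fail to fill them. Uniform staining can therefore understate the most active constructs the most. Phalloidin also misses their actin-poor ends.

1. **Trace each construct's fluorescent tag.** This is the reference for how far a tubule extends. Put the same tag on a non-tubulating control protein that reaches the plasma membrane. Soluble GFP is unsuitable because tubules contain little cytoplasm, and membrane-anchored GFP needs validation.

2. **Test fixation in every group.** Compare tag-channel counts and lengths before and after fixing. If either declines, collect the data live with quick, gentle imaging. Paraformaldehyde can shorten protrusions or roughly halve their number, although losses for M6a are unmeasured.

3. **If a common stain is required, use NBD-C6-sphingomyelin with red constructs throughout.** It fills tubules more completely but overlaps GFP. Fix for 30–60 minutes in 4% paraformaldehyde, apply 5 µM stain in PBS for 1–3 hours at room temperature, and rinse gently without detergent.

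4. **Validate that stain against the tag.** The staining evidence is qualitative and limited to one protein. Trace the same cells independently in each channel, paying particular attention to the longest tubules. Detection equals stain count divided by tag count. Coverage equals stained length divided by tagged length for matched tubules. If either is below one by more than repeat-tracing error, switch labels or optimize and retest. Extra dye may not help. This check cannot replace step 2, since destroyed protrusions vanish from both channels.

5. **Fix before adding antibodies, and scan quickly.** Antibodies against the protein can collapse live tubules within tens of seconds. Even fixed tubules may tremble, so compare repeated frames.

6. **Count protrusions over 5 µm in about 30 cells per construct.** A preset cutoff keeps scoring consistent. Retain all lengths if short protrusions matter, and list detached fragments separately because they can be plentiful.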